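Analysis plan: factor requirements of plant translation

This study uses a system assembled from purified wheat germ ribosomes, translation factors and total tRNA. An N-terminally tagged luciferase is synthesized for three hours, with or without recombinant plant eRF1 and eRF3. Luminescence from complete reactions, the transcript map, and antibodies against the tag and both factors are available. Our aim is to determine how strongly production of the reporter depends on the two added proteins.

A conclusion drawn from luminescence alone could wrongly call the factors dispensable or the ribosomes contaminated. Prolonged incubation may allow stop codon readthrough, producing extended enzyme with almost normal activity. Our primary outcome will therefore be the fraction of tagged protein that is lengthened and RNase-resistant.

1. We will locate the next in-frame stop and the transcript end, predict extensions at 0.11 kDa per codon, and select a gel that distinguishes them.

2. Every reaction will supply both an activity reading and an immunoblot. An elongation factor omission will define true failure of synthesis.

3. Activity will be plotted on a linear axis, anticipating two similar bars. If a small gap matters, a pilot will estimate variability, and we will use about 16 × (standard deviation / difference)² independent reactions per condition for 80% power at 5% significance.

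4. We will quantify whole lanes so that dispersed product is counted. Faint reactions will be scaled up, and any abundant tagged elongation factor that distorts migration will be removed.

5. Aliquots will receive RNase A. Shifts that vanish will be classed as peptidyl-tRNA, and those that remain as probable extensions. Peptidyl-tRNA will be examined on neutral-pH gels beside a known stalling construct.

6. Each cell-derived component will be blotted for both factors at its per-reaction amount, against standards reaching about one fiftieth of the working dose.

7. A second protein will be used to confirm the shift. No event will be called factor-independent unless an ordinary stop yields shifted products in that mixture.

This expectation rests on one human system whose magnesium level may encourage miscoding, and other laboratories' results are mixed. Our paired measurements will test whether it applies to wheat. Shorter reactions, more accurate decoding or limited tRNA pools may produce a much larger activity loss. Mobility also gives only indirect evidence of extension and cannot identify which species is active.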